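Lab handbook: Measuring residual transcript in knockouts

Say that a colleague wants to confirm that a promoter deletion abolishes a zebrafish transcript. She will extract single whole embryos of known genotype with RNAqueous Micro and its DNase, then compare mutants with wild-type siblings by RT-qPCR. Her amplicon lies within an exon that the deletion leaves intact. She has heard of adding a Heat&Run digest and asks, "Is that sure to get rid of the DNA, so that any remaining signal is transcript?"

No. The extra digest removes most of the genomic DNA left by the RNAqueous DNase, but some survives both treatments. Because the mutant retains the assayed exon, leftover DNA could be mistaken for residual transcript.

1. **Use RNeasy Plus Micro for embryos not yet extracted.** Its gDNA Eliminator column alone leaves hardly any DNA from a single embryo, at a small cost in mRNA intactness. Do not bypass that column, or substantial DNA will come through. Process both genotypes identically.

2. **Give any RNAqueous preparations the second digest.** The bundled treatment is insufficient by itself. Add 2 µL of 10× buffer and 1 µL of HL-dsDNase for every 20 µL of RNA. Heat for 10 minutes at 37 °C, followed by 5 minutes at 58 °C. The RNA can then be used without cleanup.

3. **Measure what remains, whichever kit was used.** Leave out reverse transcription and run qPCR for elfa and loopern4, using 2 ng of RNA in each and primers that work on genomic DNA. A blank elfa result does not exclude traces. The repeat loopern4 offers many more templates per genome and can reveal them.

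4. **Include water and genomic DNA controls.** Judge sample signals against water, and trust a negative only if the genomic DNA amplifies.

5. **Act on the result.** Samples with neither signal above water are ready. With only a weak loopern4 signal, more digestion is optional. Samples that amplify elfa or give a strong loopern4 signal need digestion and retesting. If they keep failing, extract fresh embryos with another kit.

6. **Compare the genotypes using accepted RNA.** Run the target with and without reverse transcriptase, since the conclusion rests on a small signal. Attribute mutant signal to transcript only when it clearly exceeds the matching reaction without the enzyme, and report its normalized level relative to wild-type siblings.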